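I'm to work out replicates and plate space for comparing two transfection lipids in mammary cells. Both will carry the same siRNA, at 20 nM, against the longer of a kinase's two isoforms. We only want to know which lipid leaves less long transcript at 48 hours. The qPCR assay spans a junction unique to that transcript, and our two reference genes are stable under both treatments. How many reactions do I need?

Lipid stress could upset normalisation, but the references are known to hold steady.

I notice that I'm hitting one of two related products and watching only that one. Untargeted relatives can change too, perhaps because the cell compensates. An isoform-specific siRNA often nudges the sibling up or down, according to the siRNA, so explaining a phenotype or claiming selectivity would mean measuring both isoforms for each siRNA.

The short form may well move here. Could that spoil my ranking? It isn't amplified by my assay, it isn't in my denominator, and I'm claiming nothing about it. The remaining long transcript is exactly what I'm asked for, and I measure it directly.

The ordinary design stands. Two lipids, each with targeting and non-targeting siRNA, in three independent transfections, give twelve samples. The target and two references, in duplicate, make 72 reactions, leaving room for blanks on one plate.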